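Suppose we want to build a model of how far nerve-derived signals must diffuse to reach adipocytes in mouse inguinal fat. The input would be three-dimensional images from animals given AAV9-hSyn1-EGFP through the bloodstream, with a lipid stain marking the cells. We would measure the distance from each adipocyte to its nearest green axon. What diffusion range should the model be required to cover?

The detail that matters is hSyn1, since in systemic AAV9 it can miss this depot's tyrosine hydroxylase (TH)-positive and CGRP-positive axons. Follow that omission through the calculation.

Let L be the true axon length per volume and f the fraction labelled. The images contain fL. For roughly straight, randomly scattered fibres, nearest distance scales as one over the square root of length density, so:

apparent distance ≈ true distance / √f.

If only a quarter of the length were labelled, distances would roughly double. Diffusion time scales with distance squared, so it would roughly quadruple. Imaging more cells cannot remove that error, and the green channel alone cannot reveal f.

We therefore need an independent view of the axons, taken in our own tissue because results vary from lab to lab. Co-stain pilot pads for reporter, TH and CGRP, with a saline control for autofluorescence. For each marker, estimate f as double-labelled length divided by total marker-positive length.

If both classes are well covered, take the model's distances from hSyn1 images. Otherwise, test EF1α with matching capsid, reporter, dose and route, and use its images if it labels the missing classes.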